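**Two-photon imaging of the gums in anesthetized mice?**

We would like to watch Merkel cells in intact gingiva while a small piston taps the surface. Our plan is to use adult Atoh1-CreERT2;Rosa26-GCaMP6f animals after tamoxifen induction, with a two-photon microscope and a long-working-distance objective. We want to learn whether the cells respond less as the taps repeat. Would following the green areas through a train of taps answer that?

**Best answer:** Most of what that cross labels in adult gingiva is not Merkel cells, whichever microscope you use. In peeled epithelium, non-Merkel cells also respond to compression. Whether they do so in living mice is unsettled, but a flashing green area cannot establish a Merkel cell response. Start with VGLUT3-Cre instead, and follow individual cell bodies in clusters only, since most scattered labeled cells lack the Merkel marker keratin 8. Stain your own tissue for GFP and keratin 8, and proceed when roughly 90% of the clustered labeled cells carry both.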